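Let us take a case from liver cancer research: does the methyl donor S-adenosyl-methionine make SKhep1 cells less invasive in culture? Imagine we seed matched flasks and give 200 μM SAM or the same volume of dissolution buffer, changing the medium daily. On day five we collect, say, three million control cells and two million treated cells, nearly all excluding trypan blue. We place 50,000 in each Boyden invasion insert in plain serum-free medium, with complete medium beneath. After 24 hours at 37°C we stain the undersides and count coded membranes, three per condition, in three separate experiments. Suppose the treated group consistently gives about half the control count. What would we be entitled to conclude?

The smaller harvest from the treated flasks raises the possibility that fewer cells appear beneath the membrane simply because SAM slows growth. However, loading 50,000 cells per insert removes the difference accumulated beforehand, leaving only growth during the assay. A 1.5-fold difference over five days corresponds to roughly 8% per day. If that persisted, treated counts would be about 92% of control, far from 50%. Even if the whole difference arose in the last two days, continuing at that rate would give about 82%. Explaining a halving would require controls to gain a full extra doubling in 24 hours, despite starting in serum-free medium.

Toxicity is another candidate, since dying cells invade poorly. Trypan blue can miss early apoptosis, but about half the treated cells would have to be lost or disabled to account for the result. That is unlikely when nearly all remain viable after five days of exposure and SAM is absent from the inserts. Its absence also means that it cannot directly alter the matrix or the attractant gradient, and any recovery during the assay would tend to shrink the effect.

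The remaining limit concerns what the chamber measures. Reaching the underside requires attachment, movement towards serum and passage through the matrix coating. A reduction in any of these would lower the count. Parallel uncoated inserts would help separate general motility from matrix penetration, but this would explain the reduced invasion without overturning it.

The supported conclusion is that five days of pretreatment with 200 μM SAM roughly halves SKhep1 invasion in this assay, with the effect evident after SAM is withdrawn. SAM also modestly reduces cell accumulation, by too little to explain the invasion result. The experiment does not establish that DNA methylation is responsible or that metastasis would fall in vivo.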